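A number established on one class of things makes another class seem more similar than it is. In anaesthetised adult rats, slow brain waves reverse polarity about 400 µm into the sensory cortex. In two-week-old pups, deep currents dominate and the reversal lies roughly twice as far down, so adult landmarks misplace electrodes.

Likewise, simple base-catalysed hydrolysis slows tenfold per unit fall in pH. Certain amine-bearing acrylate polymers gain far less protection from acid, probably because neighbouring amino groups alter local conditions, so the rule promises too long a shelf life.

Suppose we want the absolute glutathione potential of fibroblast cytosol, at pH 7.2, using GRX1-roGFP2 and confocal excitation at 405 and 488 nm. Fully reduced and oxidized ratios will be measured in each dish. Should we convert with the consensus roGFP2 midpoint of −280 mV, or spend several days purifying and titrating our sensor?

The consensus describes free roGFP2, as the landmark describes adults and the rule describes simple molecules. Our protein carries an extra domain, and any effect on its midpoint would be credited to the fibroblasts.

The direction has to be measured. Limited data place this N-terminal fusion near −290 mV, against −278 mV unfused, even though glutaredoxin is a catalyst. Borrowing would make the cytosol about 10 mV too oxidizing. Therefore titrate both proteins together in degassed DTT redox buffers at pH 7.0 for 2–3 hours. Use the fusion's fitted midpoint, subtract 12 mV for pH 7.2, and report both values.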